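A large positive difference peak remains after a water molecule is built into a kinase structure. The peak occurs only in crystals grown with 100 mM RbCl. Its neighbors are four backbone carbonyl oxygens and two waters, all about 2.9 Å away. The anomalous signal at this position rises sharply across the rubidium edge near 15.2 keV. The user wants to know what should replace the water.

Replace it with rubidium. A jump at the added metal's edge can conceal a mixture when histidines and carboxylates hold a weak binder such as manganese, because stray zinc generally binds them more tightly. Those sites also need measurements across the edges of zinc and any other metal seen by fluorescence. Here, however, the cage consists of neutral oxygens at 2.9 Å, which suits a large alkali ion and is far too wide for zinc's bonds of about 2.1 Å. Refine the rubidium occupancy and B-factor as usual, and check that the difference peak clears.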